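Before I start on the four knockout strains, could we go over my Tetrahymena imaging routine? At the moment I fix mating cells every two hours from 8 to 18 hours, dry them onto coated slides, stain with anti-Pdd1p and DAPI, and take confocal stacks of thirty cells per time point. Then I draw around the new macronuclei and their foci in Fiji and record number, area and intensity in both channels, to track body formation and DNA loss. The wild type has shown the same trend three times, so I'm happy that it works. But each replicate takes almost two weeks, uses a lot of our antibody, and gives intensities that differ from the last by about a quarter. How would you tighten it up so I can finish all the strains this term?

First, drop DAPI intensity as your measure of DNA loss. Pdd1p bodies are DAPI-dim but stain intensely with anti-DNA antibody, so their DNA is probably concentrated even when it looks lost. The cause is unknown, so other dyes may share the bias.

I'd make the main readout the fraction of cells at each stage, scored as diffuse Pdd1p, foci or cleared. That is much faster than outlining and largely unaffected by your 25% intensity variation, which is ordinary for immunofluorescence.

- Use your wild-type data to choose three times, perhaps 10, 14 and 18 hours, and add a 24-hour sample to distinguish delay from arrest. Keep fixing the others, but stain them only if needed.
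- Score about 100 cells with new macronuclei per sample on a widefield microscope, blinded. Reserve confocal stacks for the most informative time, adding anti-DNA antibody from another host species as a relative measure of DNA in the bodies.
- Use multiwell slides with 10 to 20 µL of antibody per well in a humid chamber, and test twofold and fourfold further dilutions.
- Automate the remaining outlines with a Fiji macro or Cellpose, checked against your existing drawings. Outline bodies from Pdd1p alone, and fill holes in DAPI nuclear masks so bodies aren't discarded.
- Run all four knockouts alongside wild type in each of three replicates, with identical settings, and normalize intensities to that wild type.

Record pairing efficiency at two to three hours and restart poor matings, since asynchrony can mimic a phenotype. Keep DAPI to stage cells by nuclear morphology as well as time.

For DNA loss, use FISH for an eliminated repeat, or PCR across the M and R elements in isolated exconjugants, since unmated cells confound bulk PCR. Save the full time course for strains that show a defect.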